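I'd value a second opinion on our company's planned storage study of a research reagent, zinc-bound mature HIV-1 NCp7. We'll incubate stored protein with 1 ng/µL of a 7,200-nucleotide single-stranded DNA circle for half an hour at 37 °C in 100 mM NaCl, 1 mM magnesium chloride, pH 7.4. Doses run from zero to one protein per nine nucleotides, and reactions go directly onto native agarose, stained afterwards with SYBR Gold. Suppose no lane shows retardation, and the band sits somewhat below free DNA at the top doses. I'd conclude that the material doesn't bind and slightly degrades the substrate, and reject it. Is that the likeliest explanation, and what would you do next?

The property I care about is binding, but the gel records mobility, so rejection depends on bound DNA running more slowly. Must it, for this protein and substrate? NCp7 is only about 6 kDa and strongly basic. At one protein per nine nucleotides, up to 800 copies would add mass and cancel some charge, both favouring retardation. But a 7,200-nucleotide single-stranded circle is a large, floppy coil whose passage through agarose depends heavily on its dimensions. NCp7 bends and condenses nucleic acids and promotes annealing of imperfectly matched segments. Drawing each circle into a tighter particle could outweigh the lost charge and make it run faster.

Would aggregation give the binding away? I'd expect material in the wells around saturation, but with a footprint of roughly five to eight nucleotides, this titration stops short of that. Active protein could therefore give no upward shift in any lane.

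Oxidation or zinc loss during storage could weaken binding, and complexes could dissociate during the run, but neither readily explains a faster band. A nuclease is possible with magnesium present. However, random cutting should give full-length linear molecules and then a smear, whereas a band that moves down intact fits a change of shape better. The protein-free lane cannot settle this, because the samples are loaded with protein still present.

I think the likeliest explanation is that the protein binds and compacts the DNA, and I'm fairly confident, so I wouldn't reject it on this result. I would split a top-dose reaction, load half directly, and treat the other half with SDS and proteinase K, beside identically treated free DNA. Recovery of the original mobility and intensity would indicate reversible compaction, while a persistently faster band or smear would indicate cleavage. I would also run a fresh reference lot alongside, extending both titrations to about one protein per three nucleotides, and judge storage by the doses at which acceleration and then well retention appear.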